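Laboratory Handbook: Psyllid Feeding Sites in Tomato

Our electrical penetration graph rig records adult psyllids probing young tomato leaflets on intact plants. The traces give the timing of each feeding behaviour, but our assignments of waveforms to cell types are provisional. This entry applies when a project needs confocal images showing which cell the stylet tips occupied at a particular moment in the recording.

Always pour liquid nitrogen on the face opposite the insect. Hitting the psyllid directly is likely to throw it off and draw out the stylets you need to find. This practice comes from small aphids on thin melon leaves, and its advantage has not been quantified. Compare retention and tissue preservation from both sides first, especially for thick leaflets, which may freeze too slowly.

1. Schedule at least two to three freezes per specimen needed, plus dissection spares. Even shielded aphids leave stylets only a third to half of the time.
2. Strap the attached leaflet to a rotatable holder with an access hole, and fix the gold wire to a contact on it, so that turning does not tug the tether.
3. Let the psyllid grip the upturned underside, then gently rotate until it hangs sheltered below. Confirm that the signal continues, and clear the space above for pouring.
4. If suitable equipment is available, hold the nitrogen under vacuum for several minutes until it freezes, and use it within about 15 seconds of releasing the vacuum. This should reduce insulating boiling. Otherwise, test ordinary nitrogen.
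5. Pour onto the upper face at the target waveform. Keep recording to verify that it lasted until freezing.
6. Cover the leaflet with powdered dry ice at once to prevent thawing.
7. Cut it off into 95% ethanol at −78.5 °C for at least two days, so that ethanol replaces the ice. Hold at −20 °C for at least one day, then warm slowly in a foam box.
8. Search the underside in ethanol with a stereomicroscope and transmitted light. Include leaflets without insects, because bodies can snap off and leave stylets behind.
9. Dissect from above to the phloem, removing the xylem that obscures it. Only then excise about 50 mm² around the stylets for staining and imaging.
10. Confirm that the tips are visible, and score unidentifiable cells as uncertain to avoid false assignments.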